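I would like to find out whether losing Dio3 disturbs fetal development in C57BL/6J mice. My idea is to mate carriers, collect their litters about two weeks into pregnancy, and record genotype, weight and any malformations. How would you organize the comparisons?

Each measurement reflects both a fetus's own genotype and the parents and pregnancy it shares with its siblings. Comparing siblings cancels the shared part. In your cross, that conceals real abnormalities: around E14.5 every genotype is similarly light, and some wild types have heart or palate defects.

For each collection age, breed wild-type pairs at the same time, using colony mates of matching age and parity. Treat their fetuses as a fourth group, distinct from wild-type littermates. Compare across crosses as well as among siblings before calling anything normal.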